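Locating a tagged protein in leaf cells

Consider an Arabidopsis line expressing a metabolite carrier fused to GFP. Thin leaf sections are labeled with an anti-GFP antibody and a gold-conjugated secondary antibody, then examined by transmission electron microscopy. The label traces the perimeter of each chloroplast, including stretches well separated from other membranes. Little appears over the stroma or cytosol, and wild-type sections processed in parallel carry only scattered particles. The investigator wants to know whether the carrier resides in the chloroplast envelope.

The important detail is that the tag was detected with gold particles and electrons. Outlines around chloroplasts are suspect when they come from fluorescence imaging at standard GFP settings, where the organelle's own emission can mimic a labeled envelope. Chlorophyll's red peak offers no protection against that mistake, and a fluorescent outline must be shown to have GFP's lifetime or spectrum.

Here, emitted light plays no part in the image. Autofluorescence cannot produce an electron-dense particle, so those optical tests are unnecessary and standard immunogold analysis applies.

Sample fields systematically from several plants. Count particles over the envelope, other membranes, stroma and cytosol, allowing roughly 20–30 nm between a particle and its target for the antibodies. Divide the counts by membrane length or compartment area, as appropriate, and compare each density with its wild-type counterpart. Give particular attention to stretches where the envelope lies clear of the plasma membrane and tonoplast.

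Specific enrichment along those stretches supports assigning the fusion to the envelope. Establishing what it transports there requires a functional assay.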